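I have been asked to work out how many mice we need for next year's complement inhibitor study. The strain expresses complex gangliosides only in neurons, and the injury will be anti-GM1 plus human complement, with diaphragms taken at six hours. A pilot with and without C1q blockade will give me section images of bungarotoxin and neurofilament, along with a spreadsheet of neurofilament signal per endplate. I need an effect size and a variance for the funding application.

I should base the calculation on each mouse's percentage of normally shaped terminals, scored blind from the pilot images. Neurofilament in this model often fragments yet still stains at six hours, so the spreadsheet could show almost no benefit from a treatment that works. That would have me requesting an enormous cohort or abandoning the study.

My best guess is that fragments keep enough signal to look intact. I can't exclude a real drop masked by staining variability, thresholds or a small group, but shape detects the protection regardless.

I'll set the rules beforehand: continuous, distinct branches are normal, and broken or missing staining is abnormal, however bright. I'll choose about 100 endplates or more per mouse on bungarotoxin alone, and check antibody exposure, complement deposition and breathing alongside.

For 80% power at a two-sided 5% level, mice per group is roughly 16 × SD² ÷ difference². I'll use the between-mouse SD of percentage normal and the smallest improvement worth detecting, add a margin for the pilot's imprecision, and register that percentage as the primary outcome.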